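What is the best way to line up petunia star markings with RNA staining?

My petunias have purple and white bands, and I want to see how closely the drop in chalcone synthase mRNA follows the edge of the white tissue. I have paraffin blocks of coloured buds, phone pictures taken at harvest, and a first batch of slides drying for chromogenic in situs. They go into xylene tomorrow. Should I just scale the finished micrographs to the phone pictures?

Scaling could give you an apparent offset that comes entirely from petal curvature and shrinkage. Before tomorrow's xylene, put an unstained slide under brightfield. In snapdragon, petal pigment can remain in wax sections until dewaxing and in situ processing remove it. That observation is qualitative and may not carry over to petunia, but looking takes minutes.

You want purple in the epidermis, clear white bands and agreement between consecutive sections. If you see that, photograph all the sections with their wax on, using one exposure and white balance. Include veins, note slide positions, and make sure the pictures are usable before continuing.

After staining, retake those views and overlay them by anatomy alone. Score pigment and RNA edges separately, counting cells between them in several flowers. Test the overlay on unused landmarks and leave smaller gaps unresolved. Include a sense probe, since leftover purple could resemble signal, and remember that pigment can outlive mRNA. Claims within a few cells need checking against fresh petals.

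If the colour has gone or spread, match veins to your harvest pictures instead.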